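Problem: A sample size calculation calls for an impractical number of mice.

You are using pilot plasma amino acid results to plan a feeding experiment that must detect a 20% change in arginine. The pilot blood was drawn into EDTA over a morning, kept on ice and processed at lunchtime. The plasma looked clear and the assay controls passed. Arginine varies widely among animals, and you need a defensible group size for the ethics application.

Likely cause: Your standard deviation may include arginine lost after collection. Two hours on ice can leave mouse blood with plasma arginine under 20 µM and ornithine over 150 µM, probably because arginase remains active. Clear plasma and passing controls do not exclude this. Required group size scales with variance, so doubling the standard deviation roughly quadruples the animals.

Check: List arginine, ornithine and their sum by draw order. Suspect conversion where arginine collapses, ornithine climbs and the sum changes little. Evidence for this artifact is preliminary, so confirm it by dividing fresh blood from several mice per group between immediate separation and your longest wait.

Remedy: Repeat the pilot with a centrifuge at the bench. Spin every tube as soon as it is drawn, quick-freeze the plasma, record the interval and store at −80°C. Have it deproteinized promptly when thawed. Calculate group size from the new mean and standard deviation, and use the same handling in the main experiment. Do not rescale the old values, because tubes are affected unequally.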